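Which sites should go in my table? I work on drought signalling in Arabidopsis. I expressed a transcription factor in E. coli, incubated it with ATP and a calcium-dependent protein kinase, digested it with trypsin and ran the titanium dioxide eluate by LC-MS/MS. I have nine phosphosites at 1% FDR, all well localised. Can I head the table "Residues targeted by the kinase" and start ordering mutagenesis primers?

Best answer: Hold off on the primers. Your scores establish where the phosphates sit, but cannot say what put them there. Protein from E. coli can yield phosphosites with no kinase added, sometimes accounting for half the list. Labs differ on this, so measure it in your own preparation.

Incubate one batch with ATP in at least three tubes with kinase and three without. Add equal β-casein to each, then digest, enrich, measure and search identically, injecting the controls first. Replication matters most, because background comes and goes between runs and a single blank result is easily luck.

Count detections per site in each condition, pooling all peptides that cover it. Then extract peak areas from every run, even those lacking an identification, and divide by the β-casein signal.

Your heading fits sites that recur with kinase and are either absent from controls or raised clearly beyond replicate scatter. An unconfirmed increase is only a possible target, and an unchanged site cannot be attributed. Print the control results beside each residue.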